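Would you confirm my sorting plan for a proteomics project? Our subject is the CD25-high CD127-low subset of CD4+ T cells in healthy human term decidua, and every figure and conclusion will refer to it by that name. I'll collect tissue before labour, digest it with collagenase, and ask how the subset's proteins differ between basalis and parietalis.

A sorted proteome describes the cells that the gate admits. That causes trouble when CD25-high CD127-low stands for all Tregs in collagenase-digested term decidua, since some express CD127. With results varying across labs, anyone seeking the whole lineage should check that gate against CD25-high CD26-low in their own tissue.

Your target, though, is defined by CD25 and CD127 and reported that way, so cells above the CD127 threshold fall outside your question. Select live, single CD4+ T cells, apply consistent thresholds at both sites, and collect the CD25-high CD127-low fraction.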